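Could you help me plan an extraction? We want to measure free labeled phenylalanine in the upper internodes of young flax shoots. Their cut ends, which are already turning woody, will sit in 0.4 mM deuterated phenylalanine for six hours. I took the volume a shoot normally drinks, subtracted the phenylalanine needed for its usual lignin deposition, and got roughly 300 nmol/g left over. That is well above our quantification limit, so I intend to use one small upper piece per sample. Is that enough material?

Plan for only a few nmol/g until you have checked. Your woody base meets the feed first and may strip most of the phenylalanine from the xylem. Feeding also appears to accelerate lignification, so subtracting normal demand leaves a misleading surplus. In Arabidopsis, expect upper tissue to hold twenty to thirty times less free label than the base, though flax may differ. Feed a few shoots, rinse them, and assay consecutive 2 cm pieces with standards reaching about 0.2 nmol/g. Let the measured upper concentration decide how many pieces you pool.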